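When two properties feed one readout, a group can lead on the strength of the wrong one. Today's reading offered an example. Bacterial surfactants are ranked by the halo around colonies on oil-misted agar, yet the strain with the most active extract can have a modest halo, probably because its poorly soluble peptides stay close to home. The assay rewards travel as well as activity.

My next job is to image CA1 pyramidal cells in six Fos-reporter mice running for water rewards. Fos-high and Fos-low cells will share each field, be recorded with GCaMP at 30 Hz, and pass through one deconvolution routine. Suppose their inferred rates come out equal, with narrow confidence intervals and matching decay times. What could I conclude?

Inferred rate is my halo, firing is the activity I want, and fluorescence per spike is the ability to travel. The analogy can't tell me which group is handicapped, but slice physiology can. Fos-induced cells give smaller transients for the same spikes, for unknown reasons, despite similar kinetics and intrinsic electrophysiology. So I would probably undercount them and wrongly declare the groups alike. Matching decays wouldn't protect me, nor would narrow intervals.

Equal inferred rates would therefore suggest that Fos-high cells fire more, or in a different pattern. I would write: "Inferred rates were similar, but Fos-induced cells give smaller spike-evoked transients in slices, so their true rates may be higher." To separate spike number from pattern in running mice, I would need electrical recordings.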